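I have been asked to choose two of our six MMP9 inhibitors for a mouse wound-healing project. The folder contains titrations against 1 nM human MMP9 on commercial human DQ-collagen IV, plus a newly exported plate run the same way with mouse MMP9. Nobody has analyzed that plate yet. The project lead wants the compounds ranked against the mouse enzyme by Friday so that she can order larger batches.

Most people would paste the mouse readings into the existing spreadsheet and sort by IC50. That assumes there was digestion to inhibit. At 1 nM, human MMP9 digests human collagen IV well, but active mouse MMP9 reportedly gives nothing detectable. I could end up ordering compounds on the strength of noise, so I will work in this order.

1. I will note the enzyme and substrate species for each plate and plot the raw uninhibited wells against the blanks. I expect only the human wells to rise above them.

2. I will activate both full-length enzymes with APMA overnight at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

3. I will establish activity on 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse enzyme. Those starting points do not imply an activity ratio.

4. Because the evidence for the mouse failure is thin, I will check both enzymes at 1 nM on one collagen lot at 25 µg/ml, reading for three hours at 37°C with 495 nm excitation and 515 nm emission. If the mouse enzyme cuts only gelatin while the human enzyme cuts both, that pairing is at fault. If the mouse enzyme cuts neither, I must examine its activation or quality.

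5. I will dilute each enzyme on gelatin to find where initial rates scale with concentration, then compare (sample slope − blank slope) / enzyme concentration.

6. Within that range, and with uninhibited wells clearly above background, I will titrate all six compounds against both enzymes. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)].

Friday's ranking will come from the mouse gelatin curves. I will draw no conclusion from these plates about basement membrane digestion in a living wound.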